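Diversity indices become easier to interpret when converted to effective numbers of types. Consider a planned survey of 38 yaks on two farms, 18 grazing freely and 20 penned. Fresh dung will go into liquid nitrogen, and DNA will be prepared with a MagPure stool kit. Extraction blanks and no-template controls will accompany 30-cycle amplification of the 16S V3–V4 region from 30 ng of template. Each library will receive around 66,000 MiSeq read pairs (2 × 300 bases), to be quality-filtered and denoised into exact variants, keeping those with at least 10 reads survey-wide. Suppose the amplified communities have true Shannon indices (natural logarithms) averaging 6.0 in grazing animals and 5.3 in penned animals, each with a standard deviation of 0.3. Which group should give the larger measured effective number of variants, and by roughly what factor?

I get the effective number of variants by exponentiating the Shannon index, so 6.0 corresponds to about 400 variants and 5.3 to about 200. A standard deviation of 0.3 raises each arithmetic mean by roughly 5%, leaving the ratio at exp(0.7), or about 2.0.

Could sequencing lose enough rare variants to erase that difference? Filtering, merging and chimera removal might leave roughly 30,000 to 50,000 reads per animal, around a hundred times the larger effective number. A variant at 0.1% would receive dozens of reads, and one at 0.01% would receive a few. Denoising and the ten-read threshold will trim this rare tail, probably more in the grazers. However, the threshold applies across all 38 animals, and Shannon diversity weights variants by abundance. Even if the grazers lost 0.1 more Shannon units than the penned animals, the ratio would still be 1.8. Erasing it would take an extra loss of 0.7, which I find implausible at this depth.

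I also wonder whether spurious variants could inflate the poorer community. Thirty cycles will generate some errors and chimeras, but both groups receive the same treatment, and denoising with the usual chimera check removes most of them. Reagent contaminants should contribute very little against 30 ng of dung DNA, and the blanks would reveal them.

I therefore expect the grazing yaks to give the larger measured effective number, by roughly twofold. The values should be near or somewhat below 400 and 200, with the ratio perhaps slipping slightly under two.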